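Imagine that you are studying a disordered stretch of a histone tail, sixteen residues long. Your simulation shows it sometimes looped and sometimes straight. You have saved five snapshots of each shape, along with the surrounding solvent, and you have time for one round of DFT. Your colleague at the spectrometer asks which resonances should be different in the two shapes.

Snapshots arise by stopping a simulation, which catches every water in a chance position. A spectrometer averages those positions, but five snapshots cannot, so their noise drowns most conformational differences. Delete the waters and calculate in a continuum, accepting an amide proton offset that largely cancels. Try empirical predictors first, since they often discriminate just as well. For every nucleus, whatever its type, divide the gap between state means by the pooled standard deviation, and keep scores above 3.29. Findings differ between labs, so compare the scatter both ways on a few residues.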